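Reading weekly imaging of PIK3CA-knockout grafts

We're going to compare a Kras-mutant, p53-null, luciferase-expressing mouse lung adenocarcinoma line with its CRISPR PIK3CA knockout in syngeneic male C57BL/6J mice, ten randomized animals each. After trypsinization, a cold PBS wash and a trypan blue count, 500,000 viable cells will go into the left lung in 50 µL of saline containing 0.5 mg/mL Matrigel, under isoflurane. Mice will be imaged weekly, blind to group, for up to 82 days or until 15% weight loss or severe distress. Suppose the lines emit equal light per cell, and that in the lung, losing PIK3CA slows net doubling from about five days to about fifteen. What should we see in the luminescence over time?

Let's start with the slopes. A five-day doubling multiplies the signal about 2.6-fold each week, while a fifteen-day doubling gives about 1.4-fold. Equal light per cell lets us read these as growth.

Could we be injecting too few knockout cells to establish? We are placing 500,000 viable cells directly into the lung, a generous dose for this kind of line. Poorer initial survival would lower the starting signal, but to flatten the curve it would have to eliminate nearly every cell capable of growth. Nothing here suggests that, and the stated net doubling already includes ongoing cell loss.

We also need to consider that large tumours become hypoxic and emit less light per cell. That could flatten the late control curve, but should not hide the earlier separation.

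So, after a possible early dip, we should see both groups brighten, with the knockout's slope about one third of the parental slope on a log plot. Over four weeks of growth, we expect roughly 50-fold versus 3.6-fold, a gap of about 13-fold. Parental mice will probably reach humane endpoints well before day 82, so we compare slopes while both groups remain. Knockouts should keep progressing, reaching roughly 40-fold above baseline by day 82 if their rate holds.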